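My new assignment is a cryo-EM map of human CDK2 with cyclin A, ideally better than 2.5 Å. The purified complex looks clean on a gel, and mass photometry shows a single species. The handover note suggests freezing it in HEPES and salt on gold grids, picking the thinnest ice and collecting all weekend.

Thin ice will not save me if every particle faces the same way, as small CDK–cyclins can, and tilting later only partly fills the gap. I will freeze 0.4 mg/mL complex with and without 200 µM of the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus. That can put roughly 2.3 Å within reach, though the evidence is limited. Before committing the weekend, I will refine at least 500 movies per condition in 3D, compare angular coverage and directional resolution, and accept only broad views with unstreaked density.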